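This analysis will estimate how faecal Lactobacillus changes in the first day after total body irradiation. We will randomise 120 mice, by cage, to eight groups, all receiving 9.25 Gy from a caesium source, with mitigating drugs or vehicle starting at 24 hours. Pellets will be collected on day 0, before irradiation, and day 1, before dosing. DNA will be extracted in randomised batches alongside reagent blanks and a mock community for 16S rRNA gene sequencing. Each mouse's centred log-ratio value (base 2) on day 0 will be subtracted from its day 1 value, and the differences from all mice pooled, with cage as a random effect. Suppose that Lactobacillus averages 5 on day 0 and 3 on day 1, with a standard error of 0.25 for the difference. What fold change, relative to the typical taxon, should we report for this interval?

We will report a fourfold fall in Lactobacillus relative to the typical taxon. The mean difference is 3 − 5 = −2 on a base 2 scale, so the day 1 ratio is 0.25 times its starting value. The approximate 95% confidence interval is −2.5 to −1.5, corresponding to a fall of between 2.8-fold and 5.7-fold.

Regression to the mean could produce an apparent fall if we selected mice or groups for their high starting values. Here every mouse contributes, whatever its baseline, so chance highs drifting down are balanced by chance lows drifting up. What remains is sampling error, and the observed change is eight standard errors from zero.

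Pooling the eight groups is appropriate because all receive the same radiation dose and both pellets are collected before any drug or vehicle is given. The random effect allows for similarity between cage mates, and randomised extraction keeps batch differences from lining up with sampling day. The result will be stated as a 75% reduction in Lactobacillus, relative to the geometric mean of the taxa, over the first day after irradiation.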